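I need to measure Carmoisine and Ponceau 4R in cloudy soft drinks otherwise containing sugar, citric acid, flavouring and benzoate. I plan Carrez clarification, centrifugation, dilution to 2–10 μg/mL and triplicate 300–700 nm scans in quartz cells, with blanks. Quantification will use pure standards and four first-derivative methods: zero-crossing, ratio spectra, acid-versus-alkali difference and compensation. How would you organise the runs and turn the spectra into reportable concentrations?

My first question is whether anything left after clarification absorbs where I would measure. Sugar and citric acid are essentially transparent above 300 nm, and benzoate's bands lie near 225 and 270 nm. Flavourings or residual ferrocyanide could contribute a weak near-ultraviolet tail, but they would need an appreciable slope at the working wavelength to bias a derivative. After dilution that is unlikely, particularly in the visible, and a Carrez-treated blank will show any reagent contribution.

I also consider dye being carried down with the precipitate. These sulfonated dyes are very soluble and the drinks contain little protein to bind them, so I expect small losses. A pale pellet and roughly 95–105% recovery of dye spiked before clarification would confirm that.

I would therefore proceed as planned. In each session I would run blanks, separate 2, 4, 6, 8 and 10 μg/mL series for each dye, known mixtures, then drinks and spiked drinks, ending with a check standard. All spectra get identical smoothing and differentiation. For zero-crossing, I would calibrate each dye where the other's measured derivative is zero. For ratio spectra, I would divide by a standard spectrum of the other dye, differentiate, and read where the divisor absorbs well. For the difference method, I would scan equally diluted acid and alkaline aliquots promptly, ensuring both are clear, and calibrate the derivative of their difference at the other dye's zero crossing. For compensation, I would subtract increasing amounts of one dye until the remaining derivative has the peak ratio of the other pure dye, which gives the subtracted dye's concentration. Each calibrated amplitude converts as (amplitude minus intercept) divided by slope. Multiplying by the total dilution, including Carrez volumes, gives mg/L, so 4 μg/mL after tenfold dilution is 40 mg/L. I would report zero-crossing or ratio results as primary, with uncertainty and recovery, and the others as confirmation.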